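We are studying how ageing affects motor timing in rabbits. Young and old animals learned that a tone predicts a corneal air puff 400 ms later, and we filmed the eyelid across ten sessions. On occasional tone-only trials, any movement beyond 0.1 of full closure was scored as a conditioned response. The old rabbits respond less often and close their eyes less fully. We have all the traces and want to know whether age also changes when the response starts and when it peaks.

Scored responses arise from two sources. Learned closures are tied to the tone and peak near the expected puff. Small spontaneous lid movements happen at any moment, and some also cross 0.1. A rabbit that makes few learned closures therefore has a larger spontaneous share among its scored responses.

Call that share f. For either onset or peak:

observed mean = learned mean + f × (spontaneous mean − learned mean)

The spontaneous mean usually lies near the middle of the search window. If that is 200 ms after the learned onset, a share of one quarter adds 50 ms. Peaks near the middle shift less but become more scattered. Simply averaging by age can thus make weak learning look like faulty timing.

Because the intruding movements are small, amplitude carries information about the source, and the ages should be compared at equal amplitude.

1. Take tone-only trials with steady baselines and closure above 0.1. Measure onset, peak time and amplitude, searching past 400 ms but no longer than needed.
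2. Plot amplitude against each latency by age, looking for a cluster of large closures above a band of scattered small ones. Use the first session as a reference, and score stimulus-free stretches to estimate false detections.
3. Fit this as the main model, separately for onset and peak: `latency ~ age + amplitude + factor(session) + (1|rabbit) + (1|rabbit:session)`. Centering amplitude within rabbit or age would leave the age difference unadjusted, so avoid it. Use a spline if the relationship curves.
4. Refit without amplitude, then with a cutoff above the scattered band, chosen blind to age.
5. Compare each rabbit's latency standard deviation divided by its mean at both cutoffs, since adjusting means leaves the scatter.
6. Report frequency, amplitude and timing separately, with confidence intervals.

A difference that survives among large, similarly sized closures supports altered timing. Adjustment is unreliable if the ages barely overlap in amplitude, and it can conceal a real joint change in size and timing, so present the unadjusted estimate too.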